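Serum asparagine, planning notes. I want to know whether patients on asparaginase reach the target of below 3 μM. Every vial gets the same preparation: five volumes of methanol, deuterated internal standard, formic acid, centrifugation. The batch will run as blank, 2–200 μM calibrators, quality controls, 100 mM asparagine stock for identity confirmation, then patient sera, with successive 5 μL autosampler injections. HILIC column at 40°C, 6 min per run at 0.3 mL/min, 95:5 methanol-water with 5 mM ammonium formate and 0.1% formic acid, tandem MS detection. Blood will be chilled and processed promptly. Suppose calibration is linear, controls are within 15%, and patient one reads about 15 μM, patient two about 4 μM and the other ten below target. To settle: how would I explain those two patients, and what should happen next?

I'll follow the asparagine, starting in the autosampler. The 100 mM stock is 500 times my top calibrator, and the shared preparation preserves that ratio. This very polar molecule meets the needle, valve and column in a methanol-rich liquid that dissolves it poorly. Some can stay behind and emerge six minutes later with patient one, and a little more with patient two. A reading of 15 µM needs only 0.015% carryover, and 4 µM needs 0.004%. Both are entirely plausible, and the decline in injection order looks like washout. My blank and controls ran before the stock, so they cannot see it, and the internal standard cannot correct for extra unlabelled analyte.

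Could both patients really have inadequate drug activity? Silent inactivation happens, but two failures landing in the first two of twelve positions, in descending order, has a chance of only 1 in 132 if the order is arbitrary.

Earlier, in the blood tube, the asparagine is still surrounded by asparaginase. Even 0.1 IU/mL has a capacity of 100 µM per minute at body temperature, and chilling only slows it. A few micromolar can disappear before the methanol arrives. That cannot explain the high readings, but it could make the low ones falsely reassuring.

I would attribute the two results most probably to carryover from the stock, withhold them, and change nobody's treatment on that basis. I would wash the injector and column with a water-rich solvent, demonstrate clean blanks, and rerun fresh preparations in a different order with blanks and low controls between them. Separately, stock followed by several blanks should reproduce the tail. In future, the identity standard should be diluted into the calibration range. Before declaring anyone on target, I would check serum asparaginase activity or use blood quenched at collection, and any elevation that persists would prompt a check of dose timing and drug inactivation.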